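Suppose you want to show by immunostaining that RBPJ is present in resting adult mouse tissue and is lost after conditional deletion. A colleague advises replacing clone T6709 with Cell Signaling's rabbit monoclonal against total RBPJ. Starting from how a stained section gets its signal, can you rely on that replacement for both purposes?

Use the rabbit antibody for presence, and treat it as a promising candidate for confirming loss. Signal equals background plus detected protein, so deletion removes only what the antibody could see. In resting heart T6709 sees almost nothing, making controls resemble knockouts, although injury brightens it with little change in total-RBPJ staining. The rabbit antibody detects resting RBPJ, but its signal must also vanish upon deletion. Since labs' results disagree, compare both on your resting sections. Adopt the rabbit antibody for scoring deletion once undeleted nuclei stain and known knockout cells do not.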